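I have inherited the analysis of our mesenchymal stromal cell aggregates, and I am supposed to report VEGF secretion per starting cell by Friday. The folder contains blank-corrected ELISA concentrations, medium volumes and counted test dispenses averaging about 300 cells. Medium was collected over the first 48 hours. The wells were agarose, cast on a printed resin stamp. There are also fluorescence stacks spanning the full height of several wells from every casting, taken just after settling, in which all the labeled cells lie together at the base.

My only real decision is the denominator. I would distrust the delivered count if lifting the stamp had left rough walls holding cells, since those can stay out of an aggregate for days. But the stacks reach all the way up, cover every casting and show everything at the base. That loss did not happen here.

I will multiply each concentration by its medium volume and divide by the mean delivered count. I will report VEGF per starting cell over 48 hours, with its standard deviation and well count, and mention that imaging confirmed collection.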